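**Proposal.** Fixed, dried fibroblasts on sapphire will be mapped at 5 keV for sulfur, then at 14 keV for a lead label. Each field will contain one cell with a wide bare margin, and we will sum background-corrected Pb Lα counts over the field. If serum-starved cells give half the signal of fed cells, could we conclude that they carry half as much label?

**Review.** I paused over the fact that each specimen is irradiated before the measurement of interest, since a first exposure can change what a second one finds. Even fixed, dried cells can contract at 5 keV, perhaps through radiation dose, so that surface label later falls inside the recorded outline. Experience varies between laboratories. A localisation study should therefore take the label map first and the outline last, and check cell dimensions photographically.

Your question, however, concerns amount. A cell that contracts carries its lead to other pixels within the same field, and you are adding up all of them. The outline never enters that sum. Given adequate replication and flux normalisation, half the signal would mean half the label per cell. I support running the scans as proposed.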